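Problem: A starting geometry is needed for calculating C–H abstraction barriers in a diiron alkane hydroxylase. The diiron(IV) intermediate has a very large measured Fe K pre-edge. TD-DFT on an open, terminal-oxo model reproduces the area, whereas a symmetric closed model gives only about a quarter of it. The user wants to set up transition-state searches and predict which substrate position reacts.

Action: Establish the core before computing barriers, since they all depend on which oxygen attacks. Add an asymmetric closed candidate. Unequal bridges can roughly quadruple calculated intensity through 3d–4p mixing, so the area match does not select the open model. Evidence for this is limited, so test it in your active site. Compare every candidate with the EXAFS Fe–Fe distance, typically 2.8–3.0 Å when closed and 3.2 Å upward when open, and with Mössbauer data. A long distance plus similar irons justifies the open geometry. Without those measurements, carry both topologies forward and call the predictions provisional.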